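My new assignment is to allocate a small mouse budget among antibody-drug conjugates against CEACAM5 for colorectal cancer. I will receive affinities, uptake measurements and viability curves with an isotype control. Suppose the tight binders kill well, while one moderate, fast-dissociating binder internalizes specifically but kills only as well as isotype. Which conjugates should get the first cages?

I should give the first cages to the moderate binder, the best killer and the isotype. With GPC3-directed pyrrolobenzodiazepine conjugates, a moderate binder that looks unselective in culture restrains liver cancer xenografts longest at low doses. Choosing by viability might cost me the CEACAM5 winner as well.

I will equalize loading and molar dosing, test a fully active dose and a third of it, lower it further for ties, and track regrowth for six to seven weeks. If the moderate binder beats isotype and matches or outlasts the best killer where that one falters, I will retire viability as an entry requirement.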